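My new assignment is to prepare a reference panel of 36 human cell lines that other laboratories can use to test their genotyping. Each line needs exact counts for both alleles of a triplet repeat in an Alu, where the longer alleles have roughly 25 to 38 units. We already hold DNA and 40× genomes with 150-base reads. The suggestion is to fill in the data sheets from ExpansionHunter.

I can't base reference values on those calls. Few reads span the longer alleles with usable flanks, so most carriers could be miscalled, some as convincing homozygotes. I'll use the genomes only for SNP haplotypes. All 36 lines will get long-range PCR from unique flanks, about 3,000 nanopore reads through the repeat, and TRGT calls with fixed boundaries, checked against gel bands. Depth won't remove basecalling bias, so I'll use one model throughout and size a subset by capillary fragment analysis before anyone treats these counts as a benchmark.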